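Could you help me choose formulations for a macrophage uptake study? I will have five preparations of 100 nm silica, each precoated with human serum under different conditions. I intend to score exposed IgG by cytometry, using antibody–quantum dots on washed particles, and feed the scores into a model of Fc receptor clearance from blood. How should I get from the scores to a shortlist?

First establish what the scores are in serum. For corona IgG on this silica, half-strength human serum gives only about 5–20% of the buffer signal, even with free IgG removed. Your model could start from a large overestimate.

1. Titrate each preparation with probe in buffer and in 50% IgG-depleted serum, shaking for an hour at 37 °C.
2. Exclude free probe with scatter thresholds. Start at 1 mg/mL silica and increase until side scatter clears background. Use that concentration throughout, since every event sums many particles.
3. Read unwashed, subtract probe-only blanks and compare plateaus.
4. Wherever serum reads low, expose an aliquot to depleted serum for an hour, wash, and label in buffer. Weak signal suggests lost or durably covered epitopes. Label another in buffer, wash, and read in depleted serum. Weak signal there suggests optical interference or probe loss. Rematch concentrations after washing. If both equal buffer, serum hinders binding.

These scores describe your antibody probe, and neither establishes Fc receptor engagement. Measure receptor binding or uptake in serum for all five preparations, and choose your shortlist from that.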